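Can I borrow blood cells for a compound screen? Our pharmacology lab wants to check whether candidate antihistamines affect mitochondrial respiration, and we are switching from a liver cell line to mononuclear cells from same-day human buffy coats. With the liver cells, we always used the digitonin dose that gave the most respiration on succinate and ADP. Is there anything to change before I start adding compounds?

**Best answer:** Choose digitonin from complete runs on untreated healthy cells, keeping the dose where uncoupled (E) and ADP-stimulated (P) rates are both high and about equal. Try 2–6 µg per million cells, one dose per chamber, with saturating complex I and II substrates, ADP and then FCCP.

Your old titration is biphasic in these cells, and its maximum overdoses them. Excess lowers E, then both rates, which could resemble drug inhibition. Too little lowers P. This guidance comes from a single laboratory, so verify it across your own donors.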